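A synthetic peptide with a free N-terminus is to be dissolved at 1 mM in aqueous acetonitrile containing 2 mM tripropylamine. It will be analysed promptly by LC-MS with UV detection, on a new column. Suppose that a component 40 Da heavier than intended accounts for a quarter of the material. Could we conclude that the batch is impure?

Carryover from earlier samples is unlikely to explain it, since the column is new.

The peptide does meet a reagent before measurement, and products formed then can masquerade as original components. Indeed, even fresh tripropylamine can hold propionaldehyde, which adds 40 Da to N-termini unless first trapped with a primary amine.

Each modified molecule, however, consumes one aldehyde. At a roughly estimated 0.05–0.07% of the amine, this solution supplies about 1 µM aldehyde against 1,000 µM peptide. Converting a quarter would take 250 µM, far beyond even a tenfold error in that estimate.

The ordinary reading therefore stands, and the base needs no treatment. Report the batch as impure, and repurify or remake it.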